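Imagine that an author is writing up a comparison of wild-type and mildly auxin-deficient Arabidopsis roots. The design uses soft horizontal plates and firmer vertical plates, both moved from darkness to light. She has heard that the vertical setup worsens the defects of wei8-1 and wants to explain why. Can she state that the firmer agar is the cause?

No. Each root's appearance reflects its genotype and its growth conditions together. After three dark and four light days, wei8-1 has short roots on horizontal 0.6% agar, but badly impaired gravitropism and degenerating meristems on vertical 1% agar, where wild type stays healthy. Auxin shortage contributes to both defects. Two things change between the setups, however, so the worsening could come from firmness, orientation or both. It follows that reproducing it means keeping both. She should specify the full vertical recipe, include both genotypes, and name firmness only as one candidate explanation.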